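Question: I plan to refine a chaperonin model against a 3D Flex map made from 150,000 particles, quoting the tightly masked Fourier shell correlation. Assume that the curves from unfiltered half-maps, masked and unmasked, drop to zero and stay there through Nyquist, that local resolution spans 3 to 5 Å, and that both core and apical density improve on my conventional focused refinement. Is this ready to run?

Best answer: The thing to examine is that your quality score compares two reconstructions made with one deformation model. When two estimates inherit the same mistake, they vouch for each other and flatter the result. With 3D Flex, this is a possible source of false high-resolution correlation, probably in the solvent, where a tight mask would remove it from view.

That problem shows itself as a plateau, bump or rise in the unmasked curve, and would restrict the map to coarse fitting of mobile regions. On your assumptions, the unmasked curve stays flat to the end and the density beats the control. Those are the conditions under which a flexible map is suitable for refinement.

Go ahead. Refine against it to its local resolution, and report both curves with the model.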